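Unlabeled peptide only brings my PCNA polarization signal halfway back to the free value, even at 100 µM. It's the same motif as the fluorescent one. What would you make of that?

My best bet is that part of the signal comes from the dye sticking to PCNA or from tracer aggregation. The same motif should compete fully, since the trimer's three sites are equivalent. First, though, check whether the curve has really leveled off or is still falling at 100 µM.

If it is still falling, competition is simply incomplete. Too much PCNA will do this, so reduce it to around the tracer's Kd, counting monomers. The unlabeled peptide may also be much weaker, because the dye, flanking residues and end caps can all contribute affinity. Verify its stock concentration and titrate higher if solubility allows.

A true plateau favors nonspecific binding. Add 0.01 to 0.05% Tween-20, use at least 150 mM salt, lower the PCNA and spin the stocks. If the residual signal persists, change to a more hydrophilic dye or move it to the other end.

The other possibility is that concentrated competitor aggregates and captures tracer, raising the baseline. In that case, spin it and stay below the concentration where this starts.

One plate should separate these. Run the competitor series with and without PCNA, and repeat at a fivefold lower PCNA concentration. A rise without protein implicates the competitor, while a leftward shift implicates excess protein. Include a tight binder such as the p21 peptide if you can. Complete displacement means your competitor is the problem, whereas the same plateau points to the tracer.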